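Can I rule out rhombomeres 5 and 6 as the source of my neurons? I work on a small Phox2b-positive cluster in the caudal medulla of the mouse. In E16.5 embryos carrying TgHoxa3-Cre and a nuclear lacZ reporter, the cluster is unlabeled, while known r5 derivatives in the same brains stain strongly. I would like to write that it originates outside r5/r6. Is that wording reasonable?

For now, write "not derived from r5 or rostral r6, with caudal r6 untested." Despite its usual description, TgHoxa3-Cre leaves the caudal part of r6 unrecombined, so an entire population born there can be blank. Your r5 control cannot detect a gap in another segment.

The decisive addition is MafB-Cre, which includes all of r6. Breed it, TgHoxa3-Cre and Egr2-Cre separately to your reporter. At about E11.5, locate the r5/r6 border from the Egr2-Cre r5 stripe and measure each other line's caudal reach. Do this in your own stock, since the boundary rests on little evidence and may vary.

Then score double-positive cells over all Phox2b-positive cells in each animal's cluster.

| Drivers that label the cluster | Likely origin |
|---|---|
| All three | r5 |
| MafB-Cre and TgHoxa3-Cre only | Rostral r6 |
| MafB-Cre only | Caudal r6 |

Some differentiated neurons express MafB, so exclude late Cre expression before accepting a positive. If MafB-Cre has verified full coverage and still leaves the cluster blank, your original sentence is supported.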